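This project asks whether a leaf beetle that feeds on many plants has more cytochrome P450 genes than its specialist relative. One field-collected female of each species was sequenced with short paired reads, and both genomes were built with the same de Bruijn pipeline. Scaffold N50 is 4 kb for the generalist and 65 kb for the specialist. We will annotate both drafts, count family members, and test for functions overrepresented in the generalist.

Before counting genes, we will map each beetle's reads to its own draft, remove duplicates, call variants, and compare SNPs per base with the heterozygosity estimated from raw k-mers. Assembly length will be compared with the k-mer haploid size. Too much sequence with too few SNPs suggests that alleles became separate contigs, which annotation could count as extra genes. Using one pipeline offers no protection, because at around 1% heterozygosity or more, a setting can suit one genome and shatter another.

We will therefore assemble each species under several settings, including adjacent values, and retain contiguous drafts that fit the estimates. Length filtering cannot substitute, since shattered drafts also lose real sequence.

P450 regions will be matched between each species' drafts at 98% identity, counting each base of the best draft once, and at about 80% to seek merged paralogs. Longer regions with reduced depth and heterozygosity will be flagged as expanded, and the reverse as collapsed.

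Finally, we will test enrichment between assemblies of identical reads, using a shared 1 kb cutoff and false-discovery correction. Anything significant there is technical.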